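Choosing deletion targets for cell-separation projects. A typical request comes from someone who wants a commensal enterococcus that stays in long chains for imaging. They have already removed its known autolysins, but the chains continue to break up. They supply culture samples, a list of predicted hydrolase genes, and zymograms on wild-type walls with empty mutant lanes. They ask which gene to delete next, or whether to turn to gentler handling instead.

Do not choose from these gels alone. Normal walls can conceal a weak hydrolase, probably by remaining intact after limited cleavage, so the right target may have been missed.

1. Obtain a poorly cross-linked derivative of the requester's strain. This is the decisive step. In Enterococcus faecalis, use ΔponA ΔpbpF ΔpbpZ. Prefer the matching background, because changing strains can cost sensitivity.

2. Analyse muropeptides from any untested derivative. A higher proportion of monomers confirms that cross-linking has fallen.

3. Collect cells near OD600 0.3, then wash and autoclave them. Walls from growing cells can be more digestible even for stationary-phase enzymes.

4. Treat half with trichloroacetic acid and rewash. Cast treated and untreated cells separately, starting at 0.2% weight/volume. Some hydrolases need wall polymers and others are hindered by them, so either preparation alone could lose a target.

5. Make matching gels with parental cells. The benefit of weakening is documented for just one enzyme in one species, and this checks it in yours.

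6. Load extracts and roughly 20 µL of overnight supernatant from both parent and autolysin mutant, since the activity may be secreted.

7. Incubate at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton. Allow 72 hours for refolding and slow digestion, or around 36 when comparing band strengths. Reveal clearing with 1% methylene blue in 0.01% potassium hydroxide.

8. Shortlist genes by mass spectrometry of the corresponding region of a plain gel. Delete and complement each, because hydrolases can migrate together and abundance does not identify the active one.

9. Confirm that the purified protein digests its own strain's walls in solution, trying native and stripped preparations.

10. Recommend the confirmed gene, subject to measuring chain length, since a band does not establish a role in separation. If all gels are blank, leave the question open, as enzymes needing partners or refolding poorly escape detection.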